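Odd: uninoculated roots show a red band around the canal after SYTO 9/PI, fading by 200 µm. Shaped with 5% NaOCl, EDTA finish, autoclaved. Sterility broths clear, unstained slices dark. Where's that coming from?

Most likely PI is binding to dentin altered by your preparation. NaOCl degrades collagen and EDTA compounds the erosion, leaving a porous canal wall that probably holds dye, less so with depth. Check at 63x:

- A diffuse glow between tubules or along their walls supports this. Confirm by shaping a few new roots with saline, limiting EDTA to one minute, and drop NaOCl from preparation if the band fades. Existing damage won't rinse out, but try two- to fourfold less PI and three rinses, confirming that killed bacteria still stain.
- Cocci or rods suggest an old infection, since autoclaved bacteria still take PI. Switch to intact, caries-free teeth.
- Irregular strands suggest pulp cell remnants. Remove them mechanically, or use DNase before inoculating.

The band could pass for irrigant killing and inflate red/total fluorescence, so include sterile controls for each treatment, especially NaOCl. If it persists, count only bacteria-sized objects and cross-check by culturing dentin shavings.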